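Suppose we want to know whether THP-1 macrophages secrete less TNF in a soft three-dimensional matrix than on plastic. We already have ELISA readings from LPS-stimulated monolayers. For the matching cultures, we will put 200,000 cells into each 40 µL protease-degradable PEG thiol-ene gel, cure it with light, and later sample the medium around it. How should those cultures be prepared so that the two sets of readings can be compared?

Begin with what produces the reading. Ignoring TNF retained or degraded in the gel, its concentration is approximately C = N × s × f × q / V. Here N is the number loaded, s the surviving fraction, f the fraction of survivors that are macrophages, q the output per macrophage, and V the medium volume. This assumes little division and that macrophages dominate secretion.

We want q, but a fall in s or f also lowers C. Differentiating on plastic first secures f while putting s at risk, because those macrophages can die after a cure that monocytes tolerate. Radicals are the suspected cause, though detachment and unsuitable ligands may contribute. A count before casting cannot reveal this loss.

Since f can be raised after curing, whereas dead cells cannot be recovered, we should encapsulate monocytes and differentiate them afterward.

1. Suspend untreated cells at 5 million/mL in PBS with eight-arm PEG (7 mM norbornene groups), 5 mM crosslinker thiols, 2 mM laminin-derived peptide, and 2 mM LAP.
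2. Cure thin gels at 365 nm and 10 mW/cm² for two minutes.
3. Give each 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, omitting PMA from controls.
4. Wash at least twice, then stimulate in PMA-free medium.
5. Check s with confocal live/dead counts on days 1, 3, and 7.
6. Check f by digesting about four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten. Pellet at 150 × g for five minutes, stain CD11b, then fix, permeabilize, and stain CD68. Flow profiles should resemble plastic-differentiated macrophages more than the untreated controls.
7. Divide C × V by the viable cell number in both formats.

The evidence for this order comes from one soft formulation, and other laboratories have had mixed results. Measure s under both orders in a few of your own gels first.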